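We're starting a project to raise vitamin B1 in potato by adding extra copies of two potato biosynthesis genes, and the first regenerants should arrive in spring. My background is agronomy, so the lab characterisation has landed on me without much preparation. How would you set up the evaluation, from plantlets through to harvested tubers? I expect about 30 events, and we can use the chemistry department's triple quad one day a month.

I'd screen all 30 events cheaply, then study the best five or so in a replicated tuber trial. Tuber thiamine is the deciding measurement, since leaf levels may not predict it.

As plantlets root, confirm both genes by PCR, using primers spanning a construct junction so the native copies don't amplify. Keep every event in tissue culture and multiply it, along with the untransformed parent and, ideally, a few empty vector or nontransgenic regenerants. Measure total and transgene-specific expression of each gene by RT-qPCR against two stable references. For the latter, target a transcribed region unique to the construct and check that the parent gives no signal. Leaves will do unless your promoter is tuber specific. Don't discard events for normal totals. In Arabidopsis, boosting THIC and THI1 together can raise thiamine while totals stay flat, apparently because the native copies are turned down. Potato may or may not do the same.

Next, grow three or four plants per event in a randomised greenhouse layout, discard off-types and harvest at maturity. Pool opposite lengthwise wedges from three similar tubers per plant, freeze in liquid nitrogen, grind and store at minus 80 °C. Record dry matter so that drier tubers don't pass for richer ones.

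Talk to the chemists now, and use your first instrument days to establish the method on ordinary potatoes. A usual approach is dilute acid extraction, phosphatase treatment to convert the phosphate esters to free thiamine, and LC-MS/MS with an isotope-labelled internal standard added at the start. Protect extracts from light and check spike recovery. Expect roughly 1 microgram per gram fresh weight in controls. Budget for 60 to 80 samples a day, so the screen takes two sessions, with events randomised across both and a shared reference powder in each. If access becomes limiting, the thiochrome assay on a fluorescence HPLC is a good alternative.

Replant the best events from tubers, with six to eight blocks, and estimate their copy number by digital PCR, favouring simple insertions. Measure thiamine, tuber expression, yield and specific gravity, treating the plant as the replicate. This time, run half of each extract without phosphatase and report free thiamine and its phosphates alongside total B1, since free thiamine can soar with little gain overall. Finish by checking retention after cooking and storage. You want two or three independent events that hold their increase over both generations without a yield penalty.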